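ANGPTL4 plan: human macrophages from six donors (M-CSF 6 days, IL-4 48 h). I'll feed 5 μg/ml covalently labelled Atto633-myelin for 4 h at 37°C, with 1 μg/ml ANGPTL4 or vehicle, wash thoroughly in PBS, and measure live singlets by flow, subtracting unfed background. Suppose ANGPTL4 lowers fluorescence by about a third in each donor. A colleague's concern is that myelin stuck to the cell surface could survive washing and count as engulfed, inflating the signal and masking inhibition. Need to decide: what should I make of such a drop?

Some myelin may survive PBS washing on the cell surface, and subtracting unfed background will not remove that signal. However, a surface contribution shared by both arms would shrink the percentage drop. For illustration, if a fifth of the vehicle signal were surface-bound and unchanged by treatment, an observed fall of 33% would mean a fall of about 42% in internalised myelin. Masking would matter if there were no apparent effect, but here inhibition is visible in every donor.

For surface myelin to explain the whole drop, it would have to supply at least a third of the signal and be selectively lost with ANGPTL4 while engulfment continued unchanged. That is unlikely after 4 h at 37°C, since these macrophages ingest bound myelin readily and accumulate the stable dye, so most fluorescence should be internal. Pairing within donors also accounts for their differing baseline uptake.

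I should read the result as ANGPTL4 reducing myelin uptake by about a third, with any shared surface signal making that estimate slightly conservative.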